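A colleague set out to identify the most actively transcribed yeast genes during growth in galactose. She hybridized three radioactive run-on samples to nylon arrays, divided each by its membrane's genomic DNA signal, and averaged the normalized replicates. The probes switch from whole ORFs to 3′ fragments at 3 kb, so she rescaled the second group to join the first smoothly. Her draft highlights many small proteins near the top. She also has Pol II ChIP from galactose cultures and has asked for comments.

The ranking needs another correction before those small proteins can be interpreted. Joining the groups removes the visible jump but preserves the gradual decline inside each one. Even after genomic DNA division, run-on signal falls with ORF length, while Pol II ChIP falls only slightly. Because ChIP involves no run-on labeling, the excess decline should be treated as technical. Leaving it in promotes short genes over long ones.

I recommend redoing the analysis as follows.

1. Return to the normalized, averaged run-on/genomic DNA ratios from before the rescaling. Do not divide them by length.
2. Match them to coding-region ChIP values from galactose, preferably measured on identical probes.
3. Take log2 of each dataset and compute z-scores over the shared genes. Record the run-on log2 mean and standard deviation (SD).
4. Separate the genes at the 3 kb probe boundary.
5. In each class, fit lowess curves of z-score against length L, one per assay. Begin with a 20% span and widen it if the fit is noisy.
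6. Compute bias(L) = run-on curve(L) − ChIP curve(L). The fold error is 2^(bias × SD), and matching curves mean no correction is needed.
7. Compute corrected log2 rate = (run-on z − bias(L)) × SD + mean, then back-transform and rank again.

Working with curves preserves real differences between the assays at individual genes, such as those carrying inactive polymerases.

The revised figure should show a length trend that follows ChIP, without an additional jump at 3 kb. Also compare Spearman correlations with independent Pol II occupancy and H3K36me3 before and after. That check matters because the evidence comes from one yeast platform, and the correction's own benefit has not been isolated. Finally, the draft should state that it assumes a real ChIP trend and uniform elongation speed, and that double-stranded probes also detect antisense transcription.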